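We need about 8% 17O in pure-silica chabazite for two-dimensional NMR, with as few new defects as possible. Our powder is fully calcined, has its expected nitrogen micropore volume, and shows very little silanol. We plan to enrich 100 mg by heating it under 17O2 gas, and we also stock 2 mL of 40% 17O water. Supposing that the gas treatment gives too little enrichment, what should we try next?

Most people would suspect leftover template blocking the pores, but your micropore volume disposes of that.

Consider instead that you have a second source of label, one that seems useless because the solid repels it. Keeping out bulk liquid is different from keeping out every molecule. A few molecules, continually replaced and reacting reversibly, can deliver many atoms to a solid without rebuilding it.

For you, those molecules are water, probably gathering at rare defects, and they open and reclose Si–O–Si links. Dismissing them could send you to harsher heating or a fresh synthesis unnecessarily.

Hydrophobic, low-silanol chabazite exchanges framework oxygen with liquid water at room temperature. A week of stirring replaces roughly 40–50%, but creates appreciable silanol. Shaking gives about half the exchange with much less damage, so shake 50 mg in 1 mL of your water for seven days and dry it at 80 °C. Expect roughly 8–10% 17O, which is close enough to your target to need measuring. Compare its mass-normalised, short-flip-angle 17O intensity with a known standard, confirm framework sites by triple-quantum MAS, and assess damage separately by 29Si NMR and diffraction.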